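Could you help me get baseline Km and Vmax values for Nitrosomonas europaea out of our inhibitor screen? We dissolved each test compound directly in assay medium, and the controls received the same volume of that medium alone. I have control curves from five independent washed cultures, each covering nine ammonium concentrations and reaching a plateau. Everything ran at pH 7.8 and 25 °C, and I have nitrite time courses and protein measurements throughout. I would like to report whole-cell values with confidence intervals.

You can use those controls as they are. Reuse becomes a problem when controls carry a solvent such as DMSO, which at 0.1% can reduce both apparent Km and Vmax by about a tenth to a third without changing growth, apparently more in Nitrosospira multiformis than in your species. Experience differs among labs, so anyone using DMSO should check it against solvent-free curves. Your compounds went straight into medium and your controls received only medium, so you already have the uninhibited reference.

1. Take the slope of the initial linear part of each nitrite time course. Divide by the protein concentration to obtain a specific rate.

2. Fit v = Vmax × S/(Km + S) by nonlinear regression, with S as total ammonium. Fit each culture separately so that you have five independent estimates of each parameter. Replicate vials from one culture do not add to that count.

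3. Inspect the residuals for systematic departures, and confirm that your concentrations fall on both sides of each fitted Km. The plateaus you reached should constrain Vmax well.

4. Average the five estimates of each parameter and calculate the 95% interval as mean ± 2.78 × SD/√5. The multiplier is the t value for four degrees of freedom.

5. State the substrate basis for Km. To express it as free ammonia, multiply the estimate and its limits by 1/(1 + 10^(pKa − pH)). With a pKa of about 9.25 at 25 °C, the factor at pH 7.8 is about 0.034. Vmax needs no conversion.

6. Report the results as whole-cell apparent parameters, giving the pH, temperature, medium, protein normalization and number of cultures. Mention that the assays contained no organic solvent.

You do not need further incubations or any adjustment to the fitted values.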